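Colony picking is supposed to retrieve individual DNA designs from a synthetic pool cloned into bacteria. But a pool that goes in evenly mixed can come out with many designs scarce or absent. The cause is unsettled, and picking more colonies mostly turns up designs already found.

Wildlife surveys face a similar problem. A PCR test intended for the reptile blood parasite Hepatozoon can preferentially copy a related parasite in the same animal. The readout looks unambiguous, and only a different test reveals both infections. In each case, the step between sample and observation has preferences of its own.

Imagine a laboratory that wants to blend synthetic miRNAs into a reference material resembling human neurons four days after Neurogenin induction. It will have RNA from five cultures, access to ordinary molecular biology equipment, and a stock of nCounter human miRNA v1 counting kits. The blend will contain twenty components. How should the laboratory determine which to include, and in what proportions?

A recipe requires fair comparison among different sequences, and any one method may shortchange some and thereby flatter the others. Used alone, the counting kit would filter the mixture much as cloning or the parasite test does, though not necessarily by a shared mechanism. The blend could lack its main ingredient.

That ingredient is miR-124. On the limited evidence available, this kit can miss it even when quantitative PCR indicates that it outnumbers all the other miRNAs combined. Why remains unknown.

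The laboratory should pair the kit with PCR assays chosen from what neurons are expected to contain, including miR-124. It also needs at least two anchors, miRNAs that both methods measure well. Multiplying an anchor's counts by 2^(anchor Cq − miR-124 Cq), where Cq is the cycle at which signal crosses a threshold, estimates the missing counts. Since proportions matter here, it should calibrate target and anchors against synthetic standards, average the estimates, and recalculate every share before mixing.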